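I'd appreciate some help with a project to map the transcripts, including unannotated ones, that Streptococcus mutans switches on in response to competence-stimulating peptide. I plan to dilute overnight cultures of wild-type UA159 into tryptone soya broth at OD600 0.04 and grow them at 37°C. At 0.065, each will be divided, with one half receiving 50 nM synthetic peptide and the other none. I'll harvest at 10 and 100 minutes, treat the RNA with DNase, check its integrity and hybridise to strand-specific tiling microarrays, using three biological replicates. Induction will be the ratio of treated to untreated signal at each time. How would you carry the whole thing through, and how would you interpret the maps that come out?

Let's draw one culture splitting in two and ask what else separates the halves. Could the control induce itself? To hide our targets, it would need to approach the treated response. But we start dilute and reach only roughly OD 0.2 to 0.3 by 100 minutes, where spontaneous competence in this rich broth should be low. We can confirm that from untreated comX and late-gene signals.

The peptide can also slow growth, so growth effects might not cancel. That is negligible at 10 minutes and probably modest at 100 with 50 nM. We'll record both ODs and treat small metabolic shifts cautiously.

So we go ahead as planned. We stabilise RNA immediately, lyse both halves identically, treat with DNase and check integrity. We label RNA directly, or include actinomycin D during reverse transcription to prevent false antisense signal. After hybridising, we normalise across arrays, segment each strand into runs of expressed probes and calculate log ratios per segment.

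At 10 minutes, we expect mainly ComE-driven bacteriocin and immunity loci, including nlmAB and cipB. At 100 minutes, we expect comS, comX and late genes such as the comY operon, with ratios averaging over responding and nonresponding cells. Reproducibly induced intergenic or antisense segments are our new transcript candidates. Continuous signal from an upstream gene suggests an extension or readthrough, while a distinct start behind a ComE site or cin-box suggests a directly regulated unit, which we confirm by 5′ RACE or northern blot.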